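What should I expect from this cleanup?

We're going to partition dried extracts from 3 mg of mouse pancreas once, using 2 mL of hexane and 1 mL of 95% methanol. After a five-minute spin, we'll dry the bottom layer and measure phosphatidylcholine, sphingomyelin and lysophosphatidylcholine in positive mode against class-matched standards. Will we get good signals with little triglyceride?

You're keeping one of two layers, which distorts a profile whenever a target has an appreciable liking for the other. Ceramides do, and with your mixture they give less than half the signal obtained with anhydrous methanol. Even 2% water costs them about a quarter, which is why ceramide work uses that lower amount.

Your list, however, consists entirely of lipids with a phosphocholine head group. All three classes favour methanol from 0% to 5% water, and the water either matters little or helps slightly. Sphingomyelin has a ceramide backbone, but it partitions with the phospholipids.

Expect your targets to be well retained, with triglycerides and cholesteryl esters largely gone. Run it as written.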